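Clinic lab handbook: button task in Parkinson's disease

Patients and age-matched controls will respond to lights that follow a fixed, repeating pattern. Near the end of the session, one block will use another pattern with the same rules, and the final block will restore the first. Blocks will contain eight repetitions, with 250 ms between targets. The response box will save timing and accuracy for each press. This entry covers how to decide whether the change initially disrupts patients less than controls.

Each block pools responses made just after a change with responses made after practice. Any recovery pulls the average below the initial cost, so unequal adaptation could mimic unequal disruption. In young adults given 500 ms between targets, gaze can start shifting within about two or three repetitions. Don't assume that timing in patients or at 250 ms, but check for recovery.

1. Keep the standard score, transfer minus the mean of its neighbours, because it describes average performance.
2. Plot each group's median correct reaction time by repetition across those three blocks, to expose early slowing.
3. Calculate first two repetitions minus last two in each block. Subtract the training value from the transfer and return values to allow for drift.
4. If early responses are meaningfully slower, try an unvalidated extra score: the first two transfer repetitions minus the last training block's first two. Exclude still-recovering return repetitions from baselines, which they inflate.
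5. Check split-half reliability, because short windows are noisy.

Where early slowing is clear, report both scores and state whether the patient comparison changes. Otherwise keep the standard score, noting possible understatement if the curves are noisy.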